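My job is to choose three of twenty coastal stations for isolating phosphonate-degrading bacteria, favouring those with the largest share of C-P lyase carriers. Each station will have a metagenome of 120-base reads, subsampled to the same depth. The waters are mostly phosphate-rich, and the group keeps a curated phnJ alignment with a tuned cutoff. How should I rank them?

Unequal sequencing effort is the obvious objection, but the subsampling takes care of that.

I'm less comfortable recognising a whole class by one trait in unexplored surroundings, where strangers may have that trait too. A genetic label for Merkel touch cells, Atoh1-CreERT2, is selective in mouse skin, yet in the mouth most of what it marks can be something else.

If I simply used our alignment, the strangers would probably be short pieces of proteins with other functions. With phosphate plentiful, true carriers may be scarce, so the boat could go to whichever station has the most background.

Curation and tuning don't prevent phnJ from reading roughly tenfold higher than its required partner phnI, or from moving in the opposite direction. I'll therefore search phnI, phnJ and phnM separately. For each, I'll divide hits by length and mean copies per carrier, then by the mean length-corrected hits of several universal single-copy genes. I'll compare best-hit taxonomy, keep the lineages common to all three, and choose stations where the estimates are close and every gene ranks high.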